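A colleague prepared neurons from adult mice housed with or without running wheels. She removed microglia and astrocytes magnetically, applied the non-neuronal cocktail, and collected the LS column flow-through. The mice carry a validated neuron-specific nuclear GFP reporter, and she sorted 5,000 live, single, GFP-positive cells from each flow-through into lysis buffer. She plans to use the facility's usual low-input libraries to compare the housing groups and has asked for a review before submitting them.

Expression data from isolated cells reflect whatever the last selection step admits to the tube. When that step is a depletion column, every insufficiently labeled cell gets in. The cocktail may then give a fraction that is at least nine-tenths neurons, or one carrying plenty of endothelial cells or oligodendrocytes. Shifts in that mixture can look like gene regulation. Those are the circumstances in which marker results might justify CD31 MicroBeads alongside the anti-biotin beads, or an earlier anti-O4 depletion.

Here, the last step was a sort for single cells carrying a neuronal reporter. Endothelial cells and oligodendrocytes that slipped through the column lack GFP and were excluded. The column merely shortened the sort. Extra beads would add handling to remove cells that her gate already rejects, so she should proceed as planned.

1. She should file the viability, singlet and GFP gates with the sample records, along with the facility's routine sort check. Isolation performance is mixed across laboratories, and these records let her verify her own.
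2. She should extract RNA in batches that each contain both housing groups, so that processing day is not confused with exercise.
3. She should assess RNA amount and integrity with a high-sensitivity assay. Five thousand cells are unlikely to supply the roughly 100 ng needed for standard libraries, which makes her low-input choice appropriate.
4. She should use the same library kit and amplification conditions for all samples, and balance the groups across sequencing runs.
5. She should inspect mapping rates, library complexity and the usual cell identity markers during ordinary quality control.
6. She should test for differential expression with the mouse as the replicate, accounting for shared cages where necessary.

Her conclusions will apply to the reporter-positive neurons that survive dissociation, and very scarce transcripts may be missed. Within those ordinary limits, the preparation suits the question, and the samples can be submitted without further depletion.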